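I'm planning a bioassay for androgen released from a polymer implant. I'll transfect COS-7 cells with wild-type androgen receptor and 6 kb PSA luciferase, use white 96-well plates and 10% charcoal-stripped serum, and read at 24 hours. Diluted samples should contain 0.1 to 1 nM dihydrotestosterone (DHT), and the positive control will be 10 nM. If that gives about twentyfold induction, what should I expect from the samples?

You're using a strong input to predict the response to much weaker ones. That fails when a threshold lies between them, since a perfectly capable detector then reports nothing. People testing touch in rats find that forces adequate for a paw often get no response from a feeding animal's chin, although stronger filaments do. Each target has its own working range.

Your target is the promoter, and its range may begin above your samples. You could get a splendid control and wrongly decide that the implant releases nothing.

For PSA in these conditions, provisionally expect no induction at 0.1 nM and only one- to twofold at 1 nM. Its curve can be much steeper, and start much later, than DHT's affinity suggests. Results elsewhere are mixed, so run your own standards at 0, 0.1, 0.3, 1, 3 and 10 nM. Alongside, try a reporter with two hormone response elements and a TATA box, which can give twentyfold or so at 1 nM. If that holds, switch to it, and dilute less if samples remain near background.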